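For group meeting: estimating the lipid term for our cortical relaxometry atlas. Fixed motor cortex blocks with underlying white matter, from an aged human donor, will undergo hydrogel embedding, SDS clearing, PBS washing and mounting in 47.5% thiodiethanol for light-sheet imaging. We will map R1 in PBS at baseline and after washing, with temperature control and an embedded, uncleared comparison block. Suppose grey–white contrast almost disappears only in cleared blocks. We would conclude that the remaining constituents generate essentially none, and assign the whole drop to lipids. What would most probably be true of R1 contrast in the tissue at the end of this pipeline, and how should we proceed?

Temperature control removes one source of R1 drift, and the embedded, uncleared block shows whether the hydrogel alone flattens contrast. Thorough washing should make residual SDS a small concern. I would therefore believe that clearing caused the loss, and myelin lipids are probably the largest contributor.

Assigning them the whole drop requires everything else to stay in place and relax water as before. Clearing was designed to preserve structure for microscopy, which is a looser requirement. Aged motor cortex and its superficial white matter are rich in iron, and prolonged detergent treatment may remove some of it along with protein. Cleared tissue also swells in PBS, diluting what remains, while removing membranes changes water exchange and macromolecular motion. The uncleared block reproduces none of this. Flat contrast in PBS therefore shows only that the residue contributes little in that swollen state.

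Your pipeline also ends in a different solvent from the one you scan in. Thiodiethanol at 47.5% is more viscous, brings its own protons and tends to shrink swollen tissue. Slower molecular motion and more concentrated protein and iron could both strengthen relaxation differences between grey and white matter. Matching refractive indices gives no reason for their R1 values to match.

I would expect some grey and white matter contrast to reappear in the mounted block, without any lipid being restored. I am only moderately confident of that and cannot predict its size, but I am quite sure the PBS subtraction alone does not isolate lipids.

Add an R1 map of both blocks after full equilibration in thiodiethanol, reading their volumes from the images, and quantify iron in matched cleared and uncleared samples. Until then, enter the drop in the atlas as the component sensitive to clearing, probably dominated by lipid.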